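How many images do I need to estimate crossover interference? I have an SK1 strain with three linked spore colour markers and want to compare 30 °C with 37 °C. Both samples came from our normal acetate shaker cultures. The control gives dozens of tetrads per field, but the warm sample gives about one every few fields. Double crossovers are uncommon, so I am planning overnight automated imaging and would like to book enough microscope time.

Remake the samples on plates before booking. Your tetrads are probably scarce because SK1 sporulates poorly in liquid at 37 °C, whereas on agar most cells can form asci.

Resuspend a 5 mL YPD overnight in 450 µL sterile water and plate 150 µL on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Give three colonies ten days at each temperature, controls included. Some asci will be incomplete, so measure the four-spored fraction of all cells. Divide your required tetrad count by that fraction, then by cells per field, to get the number of images.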